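Does a cell bearing a tumour's label belong to the tumour? In mice with intact immunity, resident lymph node cells collect fluorescent protein from a labelled tumour even when no cancer has spread, and can be scored as metastases. Any transferable marker can disguise its recipient in this way.

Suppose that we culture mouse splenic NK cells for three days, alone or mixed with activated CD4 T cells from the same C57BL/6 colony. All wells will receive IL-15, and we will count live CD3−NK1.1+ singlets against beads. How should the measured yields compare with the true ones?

Here too, identity rests on a protein after ample opportunity for exchange. The T cells are the potential source, like the tumour, and NK cells the potential collectors. Any that collect CD3 would be rejected, so mixed wells may read low while controls read correctly, hiding a benefit.

Human NK cells cultured with activated CD4 T cells do acquire CD3 and stain dimly for CD4, and strict exclusion probably removes those that received help. In mice, treat this as a suspicion to test:

1. Label NK cells with CFSE before mixing, including controls, and keep T-only wells.
2. Disperse conjugates with EDTA, then gate live, dye-positive NK1.1+ singlets, allowing for division.
3. Compare their CD3 and CD4 with NK-only wells. Transfer should produce a dim shift.
4. If they shift, count dim cells too, excluding only those as bright as T cells in that well.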